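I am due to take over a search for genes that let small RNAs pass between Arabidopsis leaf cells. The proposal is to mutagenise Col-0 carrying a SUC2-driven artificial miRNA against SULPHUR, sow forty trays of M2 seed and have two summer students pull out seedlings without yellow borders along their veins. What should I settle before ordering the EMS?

The promoter matters most. Our picking rule would reject *pmr5* and *pmr6*, whose yellow borders are reduced but still obvious even though dye crosses their leaves at only about a third to a half of the normal level. I don't want the students composting plants like those.

I'll put the miRNA under ATML1 instead. It will then be made in the epidermis and must travel into the mesophyll to bleach the blade. The parent should have one insertion locus and miRNA abundance close to that of the existing line. The students will look for partly greener blades, and we'll compare each pick's chlorotic share of the rosette with the parent's.

Next I need a rule for picks with little miRNA. It's tempting to call them all production failures, but the movement mutant *hasty* also has less in the SUC2 background. I'll measure mesophyll and epidermis separately, with a hemizygous reporter as a low-dose comparison. A mesophyll/epidermis ratio below the parent's supports poor movement and earns further work. The EMS order will follow selection of the ATML1 line.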